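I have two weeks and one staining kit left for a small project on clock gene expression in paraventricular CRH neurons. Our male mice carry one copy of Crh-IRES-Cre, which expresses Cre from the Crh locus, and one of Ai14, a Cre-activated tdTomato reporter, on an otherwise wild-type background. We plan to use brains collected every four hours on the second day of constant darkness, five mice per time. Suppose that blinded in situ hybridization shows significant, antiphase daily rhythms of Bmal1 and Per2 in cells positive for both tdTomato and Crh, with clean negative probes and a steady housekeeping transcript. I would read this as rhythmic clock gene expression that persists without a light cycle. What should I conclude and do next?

Let's start with whether the second day of darkness is late enough. Light-induced Per2 RNA fades within hours, and your mice will have gone at least a day without light, so a leftover acute response is a poor explanation. A heavily damped oscillation could last that long, but you aren't claiming that it lasts indefinitely.

Could the animals have drifted apart? Laboratory mice typically free-run within about half an hour of 24 hours, so by day two they should have shifted by an hour or so at most. That is small beside your four-hour spacing, and scatter in phase would flatten a rhythm. Six times with five mice each gives thirty independent animals, which is reasonable for detecting a daily pattern, though not for measuring its period.

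I wondered next about cell selection. The reporter permanently marks any cell that once expressed Cre, but requiring Crh RNA as well confines you to current expressers. Crh itself varies over the day, so weakly expressing cells could slip in and out of the count. To create your result, though, that turnover would have to exchange cells fixed at high Bmal1 and low Per2 for cells fixed the opposite way, which is far less plausible than an ordinary clock. Variation in staining or RNA quality does no better, since it should move both transcripts together and disturb the housekeeping signal.

That leaves the mice themselves. The knock-in might alter Crh output somewhat, but they retain a normal allele, and neither insertion disrupts a clock gene. I see no credible route from that genotype to a spurious antiphase rhythm. The suprachiasmatic nucleus, corticosterone or feeding could be driving these cells, but that would matter only if you claimed an autonomous oscillator, and your wording doesn't.

So I am confident in your reading. With that result, conclude that Bmal1 and Per2 are expressed rhythmically in paraventricular CRH neurons of these male mice, and that the rhythm persists on the second day of constant darkness. Use the kit on the series as planned, and write it up.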